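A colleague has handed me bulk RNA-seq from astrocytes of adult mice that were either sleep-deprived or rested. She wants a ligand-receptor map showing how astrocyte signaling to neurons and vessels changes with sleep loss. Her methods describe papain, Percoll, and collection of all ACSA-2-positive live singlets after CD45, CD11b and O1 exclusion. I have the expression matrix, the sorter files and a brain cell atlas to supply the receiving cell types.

A bulk library contains RNA from every sorted event, whether or not it was an intact cell. Her gate includes ACSA-2-intermediate events, which contribute neuronal and endothelial transcripts even after those exclusions. My map could thus present signaling between neurons as signaling from astrocytes. It is tempting to assume the neurons all died, but fragments lacking nuclei can still score as viable.

First I will reopen the sorter files and distinguish intermediate from high events, using their different scatter patterns. For each sample, I need f = intermediate events / all collected events. Then I will see whether f follows sleep condition or the log2 transcripts per million of Snap25, Syt1, Pecam1 and Tie1. I cannot read f as a percentage of contaminating RNA, since events differ in RNA content.

If it follows either, changes in neuronal or vascular ligands need independent validation. Even evenly distributed contamination could create false senders, so I will flag those ligands using the atlas regardless. I will request a high-only sort to test them, confirming that both marker sets become very low, since the supporting evidence is limited.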